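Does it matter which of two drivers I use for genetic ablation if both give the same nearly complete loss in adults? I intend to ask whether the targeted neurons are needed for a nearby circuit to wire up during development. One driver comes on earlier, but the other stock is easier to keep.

It can matter greatly, because matching adults can hide very different amounts of material during wiring. In fly T4 neurons, signal lingers for days after hid starts, and an earlier driver removes far more during growth. Check whether your neurons behave similarly. Coexpress membrane GFP, image during wiring, normalize to a neuropil stain, and divide by same-stage control values. Verify loss with a driver-independent reporter. Normal wiring means little while much remains. Use the driver that leaves the least in that period, provided the surrounding layers and inputs survive.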